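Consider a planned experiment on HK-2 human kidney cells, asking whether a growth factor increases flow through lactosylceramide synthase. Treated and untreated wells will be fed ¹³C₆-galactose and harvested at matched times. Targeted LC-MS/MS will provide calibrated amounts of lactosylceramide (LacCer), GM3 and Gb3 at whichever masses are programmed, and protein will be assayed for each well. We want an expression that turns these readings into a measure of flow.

Begin by allowing every hexose in each lipid to carry label. The required masses and the formula follow from that.

1. Trace the sugar. The tracer becomes UDP-galactose, which donates the galactose of LacCer. Yet in human skin fibroblasts, most labeled LacCer and GM3 has both hexoses labeled, even in 25 mM glucose, probably because an epimerase passes label into UDP-glucose. Counting only singly labeled molecules there loses upwards of two thirds of the total. Covering the heavier forms in kidney cells is cheap, so include them.

2. Convert labels into masses. Six ¹³C atoms add 6.02, so a singly charged precursor with n labeled hexoses appears at its unlabeled m/z + 6.02n. LacCer and GM3 have two hexoses, giving shifts of 6.02 and 12.04. Gb3 has three, so it also needs 18.06.

3. Count molecules. Each molecule belongs to only one of these forms, so the amounts add without weighting. For LacCer and GM3, the labeled amount is L = (M+6) + (M+12). For Gb3, L = (M+6) + (M+12) + (M+18). The labeled fraction is L / (L + unlabeled amount).

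4. Follow the product onward. New LacCer is consumed to make GM3 and Gb3, so the measure of flow is F = [L(LacCer) + L(GM3) + L(Gb3)] / mg protein, followed over time.

5. Choose the medium. Dilution alone would argue for less glucose, but in fibroblasts cutting it may reduce labeling. For HK-2 cells, incubate three wells at 5 mM glucose and three at 25 mM for 24 hours, with 2.5 mM tracer and everything else identical. Calculate labeled amount per milligram and labeled fraction.

6. Act on the outcome. If 5 mM lowers both, run the growth factor experiment at 25 mM. If it lowers neither and leaves enough protein, use either. If the readouts split, take the medium with the higher labeled amount, because F is built from amounts.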